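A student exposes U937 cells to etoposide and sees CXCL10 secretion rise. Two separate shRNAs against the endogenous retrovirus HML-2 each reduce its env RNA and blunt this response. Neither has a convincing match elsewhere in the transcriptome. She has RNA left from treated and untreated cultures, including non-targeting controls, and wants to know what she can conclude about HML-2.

**What could "HML-2 RNA drives CXCL10" get wrong?** It may credit one family for several. Distant retroviral families can fall too, possibly because weaker interferon or NF-κB signaling quiets their promoters. Both hairpins would share that effect.

**How should she check?** Evidence is limited, so she should assay about five other expressed families, regardless of homology, calculating 2^(−ΔΔCt) against reference genes and non-targeting controls for each hairpin and treatment.

**What can she then claim?** If others fall, the phenotype follows a reduction in several families. Only those whose confidence intervals exclude a meaningful drop count as spared.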